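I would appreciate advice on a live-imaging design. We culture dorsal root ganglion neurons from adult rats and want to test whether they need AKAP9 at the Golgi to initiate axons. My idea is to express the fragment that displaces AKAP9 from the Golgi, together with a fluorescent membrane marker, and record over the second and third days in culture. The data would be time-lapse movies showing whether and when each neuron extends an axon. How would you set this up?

A dying neuron and a healthy neuron that cannot initiate both appear in a movie as a cell without an axon. Your fragment reduces long-term viability in these cultures enough to cost you even an overnight recording. Save it for short readouts in cells confirmed healthy, and start with CRISPR knockout, which is workable as late as 64 hours after injury.

1. Nucleofect freshly dissociated cells with a BFP-marked Cas9 construct targeting AKAP9 and a membrane GFP. Use 0.5–1 µg of each, and no more than 2 µg in total.
2. Prepare a non-targeting guide control with equal DNA, since the plasmid itself could impair growth.
3. Stain sister coverslips for AKAP9 and GM130 at 48 hours. Axons normally begin at 24–30 hours, when depletion is not established, so stain then too if you will interpret early failures.
4. Acquire frames every 10–20 minutes with 20–50 ms exposures. Limit recordings to 10–24 hours, staggering windows such as 24–40 and 48–64 hours.
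5. Score initiation blind among living, initially axonless neurons, and record deaths separately. Expect most neurons lacking the Cas9 construct, but few carrying it, to initiate.
6. Follow the same marked neurons from 24 hours until a day past your endpoint, comparing knockout survival with the non-targeting control.
7. Confirm any defect with an independent guide.

Why the fragment does harm is unsettled. Its accumulation at the Golgi is one untested possibility. Alternatively, losing Golgi AKAP9 may itself be damaging, in which case knockout might only buy time, and it has not been shown to give better survival. Step 6 tells you whether and when cells die, but cannot identify the cause, because knockout may remove AKAP9 more slowly and less completely.

Either explanation leaves the plan the same. If knockouts die too, failed initiation may reflect sickness. Claim a defect only when Golgi AKAP9 falls, controls grow axons and knockouts survive as well as those controls.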